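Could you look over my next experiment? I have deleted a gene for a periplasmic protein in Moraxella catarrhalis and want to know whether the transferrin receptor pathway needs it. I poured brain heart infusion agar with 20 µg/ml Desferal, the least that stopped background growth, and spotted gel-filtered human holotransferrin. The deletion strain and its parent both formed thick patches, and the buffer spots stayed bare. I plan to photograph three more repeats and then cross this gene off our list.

Keep the gene on your list for now. At that Desferal level, even cells lacking the essential receptor TbpA can grow like wild type. Transferrin probably sheds iron that other transporters collect, although that explanation is inferred. Gel filtration does not prevent the growth.

First find plates on which a tbpA deletion fails.

1. Pour agar with 10, 20, 30, 40 and 50 µg/ml Desferal.
2. Spread the parent and the tbpA mutant separately, using 100 µl of log-phase culture diluted to OD600 0.05.
3. Spot 5 µl of 50 mg/ml human holotransferrin, with buffer and bovine transferrin alongside.
4. Keep the concentrations where the parent thrives and the receptor mutant does not grow. Expect roughly 30–50 µg/ml, but confirm this in your strain.
5. Retest your deletion at both ends of that range, beside both controls.

Normal growth at both ends would justify crossing it off. Failure only at the top suggests a supporting role, because strong chelation can make an accessory gene look essential. Confirm any defect by complementation, and check it on separately calibrated lactoferrin plates.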